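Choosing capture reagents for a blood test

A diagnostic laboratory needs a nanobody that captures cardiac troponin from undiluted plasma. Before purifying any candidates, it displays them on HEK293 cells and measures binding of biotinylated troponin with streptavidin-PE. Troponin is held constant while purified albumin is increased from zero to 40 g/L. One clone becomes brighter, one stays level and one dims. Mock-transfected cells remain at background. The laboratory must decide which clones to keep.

The level clone looks safest, but the shape of an interference-free curve is still unknown. At around 40 g/L, or 600 µM, albumin can inflate fluorescence specifically on cells that bind target. Subtracting mock-transfected cells cannot remove such an increase.

Establish the expected shape by displaying an unrelated troponin binder that lacks albumin affinity and carrying it through every albumin concentration. Correct all readings for background and display level, and divide each by that clone's value without albumin. Finally, divide each candidate's fold change by the reference's fold change.

A quotient near one indicates comparable tolerance, and a falling quotient suggests competition. If the reference brightens, the brightening clone may simply be unaffected, while the level clone may be partly blocked. If the reference is flat, the level clone can be taken at face value.

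Support for this effect is sparse and comes from bacterial display, so let the reference show what happens on mammalian cells, and again in plasma. The quotient is unvalidated and assumes equal proportional enhancement. Use similar target occupancies and verify it with a second reference.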